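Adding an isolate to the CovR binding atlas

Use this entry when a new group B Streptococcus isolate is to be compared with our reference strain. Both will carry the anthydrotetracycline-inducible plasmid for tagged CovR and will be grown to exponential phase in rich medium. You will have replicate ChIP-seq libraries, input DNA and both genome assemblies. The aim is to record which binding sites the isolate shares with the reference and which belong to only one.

1. **Induce both strains at 50 and 200 ng/ml.** This step matters most. At the low dose alone, one strain may yield fewer than half as many strong peaks, so shared sites look specific. The higher dose narrows that gap.

2. **Include untagged and uninduced cultures.** Stronger induction can increase background in the more phosphorylated strain, and you need to recognize it.

3. **Measure CovR abundance and phosphorylation.** Run a Western blot, and load 20 μg of cold, unboiled extract on a 12.5% Phos-tag gel. Heat removes the phosphate, so a heated aliquot serves as a control. Reduced phosphorylation may account for weak peaks, although low protein or poor ChIP recovery could do so too.

4. **Use the same thresholds everywhere.** Require enrichment above fourfold and an irreproducible discovery rate below 0.05. Enter a site as shared when each strain passes at either dose, since they may need different induction to reveal it.

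5. **Compare individual sites, with promoters listed separately.** Peak number is no guide to activity. Lower phosphorylation gives group A streptococcal CovR more peaks overall, many outside promoters, whereas unphosphorylated Bordetella BvgA loses its sites.

6. **Recheck absences at enrichment above onefold.** Enter these weak signals as unresolved, because they occur widely.

7. **Review gene content, sequence and phosphorylation before entering a site as specific.** Phosphorylation differences can hide sites in either strain. It is not established that induction recovers those favored by low phosphorylation.

8. **Test your pair before omitting a dose.** Results on phosphorylation and binding differ between labs. In replicates at both doses, repeat step 3 and run ChIP-qPCR on sequence-identical promoter and non-promoter sites. Include weak sites, an unbound locus and an untagged control. This reveals mismatches but not their causes. If everything agrees within replicate scatter, use one dose. If abundance differs, equalize it and retest. If phosphorylation or enrichment differs, sequence both.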